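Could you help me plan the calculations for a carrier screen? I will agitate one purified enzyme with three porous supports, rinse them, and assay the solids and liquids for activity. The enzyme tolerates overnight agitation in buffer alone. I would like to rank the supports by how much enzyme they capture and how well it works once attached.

Base both rankings on protein. Despite its stability in buffer, your enzyme may become inactive while still dissolved once a support is agitated with it. Activity depletion can then suggest twice the true yield and half the effectiveness. Evidence for that size is narrow, so check each support.

1. Measure protein offered and protein recovered in supernatant plus rinses, using support-shaken buffer as the blank.
2. Rule out precipitation and subtract to obtain milligrams bound.
3. Calculate yield = milligrams bound/milligrams offered.
4. Calculate effectiveness = total support activity/(milligrams bound × initial specific activity).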